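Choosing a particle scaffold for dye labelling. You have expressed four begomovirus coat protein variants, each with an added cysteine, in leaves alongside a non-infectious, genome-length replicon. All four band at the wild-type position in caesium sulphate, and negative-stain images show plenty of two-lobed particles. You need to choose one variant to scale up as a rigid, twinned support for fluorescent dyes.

Likely trap: Ranking by the number of pairs could select a variant that makes no fused capsids. With full-length DNA, a protein with a broken geminate interface can still give abundant "doubles", which are two separate isometric shells, probably tethered by DNA. They band normally because density mainly reflects the protein-to-DNA ratio, but they appear to separate easily and would make poor supports.

Check: Prepare wild type in the same system with identical handling, and use its images to set your criteria. Then score coded images. Count a pair as geminate (G) only when a straight dividing line crosses its full width. Two rounded outlines without that line make a double (D). Tally singles (I) and ambiguous particles separately, and use two-dimensional class averages if junctions are unclear.

Remedy: Compare G/(G + D + I) and G/(G + D) with the control, and scale up a variant that approaches wild type. Drop any that gives only doubles and singles. This scoring scheme has not been validated, so confirm your choice on a fresh preparation.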